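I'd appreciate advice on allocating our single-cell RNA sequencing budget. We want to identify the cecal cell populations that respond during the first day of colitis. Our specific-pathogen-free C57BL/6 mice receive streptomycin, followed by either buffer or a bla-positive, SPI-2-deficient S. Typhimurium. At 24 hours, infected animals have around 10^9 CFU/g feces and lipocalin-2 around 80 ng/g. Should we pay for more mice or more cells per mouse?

Hold the sequencing order until you have inflamed tissue. Your lipocalin-2 is under the 200 ng/g threshold, so either purchase could give you an atlas of a nearly quiet cecum. Streptomycin can leave a microbiota in which SPI-2 mutants thrive without much early colitis, even with SPI-1 intact.

Switch to ampicillin, which can lift day-one lipocalin-2 about a hundredfold. Check that your stock is resistant, then give one oral gavage of 20 mg ampicillin sodium salt in 50 µL sterile water. Infect orally with 5 × 10^7 CFU 24 hours afterward. Give the buffer controls ampicillin too, so that drug effects don't appear as infection responses.

Try this on a few animals first, as the size of the benefit is uncertain outside the original facility. You want low lipocalin-2 before infection, values well above threshold at one day, similarly high colonization, and colitis on histology.

Then favor more mice, since they are your biological replicates. Leave any banked streptomycin samples out of that comparison.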